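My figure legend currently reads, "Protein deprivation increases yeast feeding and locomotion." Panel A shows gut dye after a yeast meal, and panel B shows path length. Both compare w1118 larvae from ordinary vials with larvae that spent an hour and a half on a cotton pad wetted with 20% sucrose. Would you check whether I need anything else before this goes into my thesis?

Panel B needs another control, because that pad also makes larvae thirsty. Concentrated sucrose withdraws water, and the appetite in panel A cannot tell you what lengthened the paths.

Repeat the tracking with fed larvae, larvae kept on sugar throughout, and larvae switched from sugar to a water-soaked pad for an additional 15 minutes. Match the timing and use the same quick rinse, so that you do not accidentally rehydrate them all. Paths should shorten to about fed length on water alone. As those animals still lack protein, this points to water balance, although it does not exclude every nutritional contribution.

Add a drinking measurement, expecting roughly a doubling after sucrose. Then test panel A independently by supplying complete food containing 20% sucrose. Yeast feeding should remain at control levels, linking its increase to absent protein.

Until then, write: "Sucrose-only treatment increased yeast feeding, consistent with protein appetite. Increased locomotion may reflect thirst from osmotic stress, possibly together with protein hunger, which this design cannot separate."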